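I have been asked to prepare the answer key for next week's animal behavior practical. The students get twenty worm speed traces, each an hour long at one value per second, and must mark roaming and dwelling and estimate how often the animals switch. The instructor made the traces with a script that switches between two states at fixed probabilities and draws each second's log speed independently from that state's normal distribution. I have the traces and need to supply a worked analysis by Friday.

My first thought is a two-state hidden Markov model on log speed. Is there any reason to distrust Gaussian emissions here? With filmed animals there would be. Jerks and tracking errors leave heavy tails even after transformation, and a Gaussian reads one such frame as decisive evidence, chopping a bout into pieces. That is when I would want Student's t emissions, a shared covariance and a fixed switching penalty.

But these log speeds were drawn from normal distributions by a script. Extreme values occur exactly as often as a Gaussian expects, so the evidence it assigns to each frame is correct. Heavier tails would only discard information, and an imposed switching probability would interfere with the very quantity the students must estimate.

I will fit the ordinary Gaussian model by Baum-Welch, leaving the means, variances and transition probabilities free. I will try several starting points, keep the highest likelihood, and label the traces with the Viterbi path. Then I will compare the fitted switching probabilities with the script's settings and write up the key.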